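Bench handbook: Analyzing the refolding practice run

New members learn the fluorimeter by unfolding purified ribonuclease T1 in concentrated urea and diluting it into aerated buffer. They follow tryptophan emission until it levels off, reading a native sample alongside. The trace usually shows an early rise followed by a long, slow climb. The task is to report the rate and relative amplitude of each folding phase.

1. Identify the emitter. In GFP-family proteins, late recovery can include chromophore maturation, which needs separating from folding. Tryptophan requires no maturation, so that correction and its dithionite control are unnecessary here.
2. Correct against the native sample, because bleaching and drift distort slow phases.
3. Fit the fewest exponentials that leave patternless residuals, since surplus terms give unstable rates.
4. Divide each amplitude by the sum of all amplitudes, including the slowest. The long climb belongs to folding, which proline isomerization slows in this protein.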